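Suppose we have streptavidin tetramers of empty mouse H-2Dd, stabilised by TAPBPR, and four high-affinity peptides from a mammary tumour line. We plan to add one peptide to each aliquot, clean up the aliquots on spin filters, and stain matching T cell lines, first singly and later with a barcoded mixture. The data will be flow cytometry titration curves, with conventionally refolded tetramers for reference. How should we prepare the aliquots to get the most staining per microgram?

Start from what a titration measures. The horizontal axis counts all the tetramer added, while the signal depends on properly loaded molecules. Each molecule starts with chaperone attached, so preparation must get peptide in and TAPBPR out.

An hour with a tight binder seems sufficient, but it leaves TAPBPR on H-2Dd tetramers despite exhaustive washing. Half-maximal staining then takes roughly two and a half times as much reagent as after overnight loading. Peptide may enter slowly, or TAPBPR may leave slowly. Either way, overnight loading lets you wash it off. This is known for only one peptide, so check all four.

1. Attach the barcodes, then incubate overnight at 4 °C with a tenfold molar excess of peptide.
2. Block free streptavidin sites with a tenfold molar excess of biotin for one hour at room temperature.
3. Wash each specificity separately with 1,000 volumes of PBS on a 100 kDa spin filter.
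4. Run the retained material on SDS-PAGE beside a no-peptide control. Loss of the TAPBPR band shows bulk removal, and loading only indirectly. If the band persists, don't pool, and check the washing and peptide binding.
5. Titrate on cognate cells beside refolded and irrelevant-peptide tetramers. Even now, expect half-maximal staining to need nearly three times the refolded concentration.

Mixing adds another requirement. Leftover TAPBPR swaps peptides on human HLA-A*02:01 tetramers. Because it acts catalytically and binds loaded H-2Dd, a clean gel cannot guarantee that yours are stable. Offer a washed sample a different high-affinity peptide, and confirm that it doesn't stain T cells specific for that peptide. If exchange continues, the M228T mutant, which binds TAPBPR only when empty, is worth trying, although its benefit in tetramers isn't established.

Load all four overnight, and mix them only when you detect neither TAPBPR nor exchange.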